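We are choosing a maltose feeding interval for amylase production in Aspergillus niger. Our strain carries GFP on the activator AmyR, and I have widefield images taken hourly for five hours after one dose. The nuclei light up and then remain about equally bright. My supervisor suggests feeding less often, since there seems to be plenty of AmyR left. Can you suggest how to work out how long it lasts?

The usual approach is to plot background-corrected nuclear intensity as protein abundance, but that counts GFP whether or not AmyR is still attached. The tag resists proteases and can outlive the factor. Released GFP apparently lingers in Trichoderma nuclei. That evidence is indirect and may not extend to Aspergillus, but dark cytoplasm alone should not reassure you.

Base the decision on intact protein, as follows.

1. Compare amino-terminal and carboxy-terminal tags for rescue of an amyR deletion, and continue with a functional fusion.
2. Give another dose, then snap-freeze mycelium from the imaged flask every hour. This pairing matters most, because one early sample cannot validate later pictures.
3. Lyse in the cold with protease inhibitors. Treat a known stable fusion identically to flag extraction damage.
4. Run an anti-GFP Western with equal loads of around 20 µg, covering all sizes from the complete fusion to 27 kDa free GFP.
5. Add an untagged control and a small amount of GFP-only extract. Examine the GFP-only strain microscopically to learn whether the tag spreads freely between compartments.
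6. Measure bands below saturation. Follow full-length signal relative to loading, and calculate its share of the summed GFP-specific bands.
7. Where that share stays high, use microscopy as a proxy. Where it declines, use the full-length band. Nuclear amounts require blots of nuclear fractions.
8. Check amylase transcripts against the result. Test turnover with cycloheximide, initially around 50 µM, looking for the band to fall faster than brightness.

Treat the earliest images cautiously, since GFP's roughly 30-minute maturation can make them underestimate new protein. The size of any later overestimate is unknown and depends on the fusion. For now, tell your supervisor that the nuclei remain fluorescent, but that intact AmyR has not been measured and might already be running low.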